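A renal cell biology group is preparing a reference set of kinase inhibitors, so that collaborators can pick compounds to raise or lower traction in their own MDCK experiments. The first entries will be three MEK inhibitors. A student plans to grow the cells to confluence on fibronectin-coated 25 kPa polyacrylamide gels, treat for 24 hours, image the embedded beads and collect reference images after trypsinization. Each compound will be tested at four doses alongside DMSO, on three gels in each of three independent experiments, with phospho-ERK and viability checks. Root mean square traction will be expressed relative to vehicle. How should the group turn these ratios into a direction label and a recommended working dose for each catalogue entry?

A ratio to vehicle can support a label only if it reflects something that will carry over to a collaborator's experiment. Some inhibitor may bind serum, enter the gel or be pumped out of the cells, but phospho-ERK at 24 hours will show whether enough remained active. Viability checks guard against mistaking toxicity for relaxation. Bead displacements may be small at 25 kPa, although noise would mostly pull ratios towards one rather than reverse them.

The larger concern is where the cells' force ends up. An isolated cell transmits essentially all of its pull to the gel, whereas a confluent cell passes much of it to neighbours, and the beads register only the unbalanced remainder. Over 24 hours, MEK inhibition could alter junctions, packing and collective movement as well as myosin activity. Traction might fall because the sheet becomes evenly tensioned, or rise because load shifts from junctions to focal adhesions. The same compound could therefore have a different effect, possibly the opposite one, in sparse cultures. Reversal is far from certain, but agreement among three MEK inhibitors would not exclude it, since all would share the same dependence on culture state.

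The group should add sparsely seeded cells on identical gels, testing each candidate dose against DMSO, before publishing a direction. For each density, gels should be averaged within experiments and the three log ratios used to obtain a mean and confidence interval. An entry should read "raises" or "lowers" only when the interval excludes no change and, in the dose series, neighbouring doses agree. Otherwise it should read "unresolved". The working dose should be the lowest that gives a near-maximal traction change with suppressed phospho-ERK and preserved viability. Each label should state density, substrate and exposure time, with separate directions if sparse and confluent cells disagree.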